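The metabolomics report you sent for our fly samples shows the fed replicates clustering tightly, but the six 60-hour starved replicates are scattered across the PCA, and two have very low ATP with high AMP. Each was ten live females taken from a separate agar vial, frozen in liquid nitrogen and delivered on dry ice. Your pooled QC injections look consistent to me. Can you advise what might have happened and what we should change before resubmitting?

The likeliest explanation is that some starved flies were close to death at 60 hours, which would produce low ATP, high AMP and scatter between vials. Consistent QCs and tight fed replicates argue against an analytical problem. Delayed freezing or thawing can also degrade ATP, so please check whether those two samples were handled differently, or came from vials with more deaths or dried agar.

Before resubmitting, run a survival curve and choose a time before deaths begin, probably 24 to 36 hours. Collect age-matched females that can still climb, at the same time of day, and freeze them within seconds without anaesthesia. Please send six to eight replicates with fresh fed controls and mortality counts for each vial. If 60 hours matters, include it as an additional group. In that case, first check whether 2% agar with the holidic diet's salts, trace metals and buffer delays deaths, since PBS agar, and possibly plain agar, can shorten survival.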